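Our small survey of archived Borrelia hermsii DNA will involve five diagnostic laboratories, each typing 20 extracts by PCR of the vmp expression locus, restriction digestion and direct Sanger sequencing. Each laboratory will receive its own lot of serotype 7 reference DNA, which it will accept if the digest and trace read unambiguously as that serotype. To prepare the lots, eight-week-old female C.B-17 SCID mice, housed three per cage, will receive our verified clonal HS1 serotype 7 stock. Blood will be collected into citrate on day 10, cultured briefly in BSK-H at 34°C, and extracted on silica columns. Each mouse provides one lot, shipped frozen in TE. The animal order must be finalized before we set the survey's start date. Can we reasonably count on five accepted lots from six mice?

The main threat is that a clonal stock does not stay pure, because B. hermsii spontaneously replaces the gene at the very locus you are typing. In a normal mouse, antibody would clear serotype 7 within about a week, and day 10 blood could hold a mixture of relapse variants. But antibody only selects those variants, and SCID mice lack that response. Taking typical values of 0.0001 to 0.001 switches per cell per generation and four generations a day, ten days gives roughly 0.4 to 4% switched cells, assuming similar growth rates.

Your order leaves little room for that figure to be wrong. Even if each lot independently passed nine times in ten, you would get at least five from six only about 89% of the time, and at even odds that falls to 11%. You need a dependable pass rate, and a calculation with an assumed switching rate and untested equal growth does not supply one.

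On paper the lots look safe. Only experiment reveals otherwise: the finding, on limited evidence, is that most day 10 cultures from SCID mice carry enough switched variants to give mixed digests or traces. The exact frequency is uncertain and the reason for the excess is unknown, but you cannot reasonably count on five accepted lots.

What the laboratories need is DNA that reads as serotype 7, and your verified stock already contains it. Drop the mouse order, extract an aliquot of that stock, and divide the DNA into five lots. PCR needs so little template that about 100 ng each should be ample. Before fixing the start date, confirm the yield and put the extract through the survey's own typing, looking for extra bands and overlapping peaks, since a best sequence match to serotype 7 can conceal a mixture.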